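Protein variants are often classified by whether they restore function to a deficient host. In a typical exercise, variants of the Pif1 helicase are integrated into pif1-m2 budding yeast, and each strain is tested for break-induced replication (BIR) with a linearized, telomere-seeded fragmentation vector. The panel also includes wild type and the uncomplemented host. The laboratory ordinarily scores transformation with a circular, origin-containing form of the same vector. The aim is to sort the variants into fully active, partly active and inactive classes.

Measure competence in every strain, wild type included, with one CEN/ARS plasmid that has the assay's marker and no telomeric sequence. This choice matters most because the customary seed-bearing circle can give few or no transformants in pif1-m2, even though it requires no repair.

In a complementation panel, the denominator could therefore depend on the very activity under test. A weak variant might reduce both linear-vector and circular-vector colonies, leaving a ratio that looks normal. The uncomplemented host might give no ratio at all, however heavily it is plated.

Carry out the assay in this order.

1. Try both circles in each strain. Spread the whole seed-bearing transformation undiluted for the host and variant strains, and find countable dilutions for the remaining combinations.
2. Prepare competent cells and transform separate portions with 100 ng of the seed-free plasmid or 100 ng of linear vector. Record the fraction of each that is plated.
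3. Look at the control counts before calculating anything. When neither circle works, check the cells and selective medium. When only the seed-bearing circle fails, and only in mutants, suspect incompatibility and draw no conclusion about BIR from it.
4. Compute efficiency as (linear colonies × control fraction plated) / (seed-free colonies × linear fraction plated).
5. Repeat in at least three independent experiments, each including wild type. Archived values based on the old circle are unsuitable, because a higher-yielding control reduces every efficiency.
6. Classify each variant against both wild type and the uncomplemented host. The host may retain some BIR, probably because a little Pif1 still enters the nucleus.

Support for this precaution comes from a single vector in S288C, with no direct test of the mechanism. Other PIF1 alleles may behave differently, which is why the first step is needed. Comparing the same backbone with and without its seed would show whether the repeats are responsible.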